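Dear colleague,

Certain peptides are mixed with messenger RNA to carry it into cells. Fresh mixtures can damage those cells, yet after weeks of refrigeration the same recipe can be gentler. Free peptide probably does the harm, and possibly gets bound up during storage. Evidently a recipe tells you only how a mixture began, which brings me to your project.

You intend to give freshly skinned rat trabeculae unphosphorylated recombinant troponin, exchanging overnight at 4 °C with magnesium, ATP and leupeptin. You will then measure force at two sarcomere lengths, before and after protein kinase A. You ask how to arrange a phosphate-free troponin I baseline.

Your troponin, like that peptide, may leave the refrigerator changed, though by different chemistry. Kinases left in the muscle probably phosphorylate it overnight, and troponin I can reach roughly 0.9 phosphates per molecule. Part of the response you want would be spent before you began.

You cannot simply mix afresh, since exchange takes time, so remove the phosphate just before measuring. Rinse away ATP in rigor buffer, then switch to buffer with 1 mM MnCl₂ and no EGTA, which would capture the manganese. Give lambda phosphatase, at 3,000 units/mL, an hour at room temperature. Wash in relaxing solution, record promptly, and look for under 0.1 phosphates per molecule on a Phos-tag blot.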